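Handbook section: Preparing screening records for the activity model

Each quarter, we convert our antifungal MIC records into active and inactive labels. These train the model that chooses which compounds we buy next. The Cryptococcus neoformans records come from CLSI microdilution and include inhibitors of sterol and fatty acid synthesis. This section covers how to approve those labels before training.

1. Mark membrane-directed compounds that failed only in air as undetermined. An inhibitor of unsaturated fatty acid synthesis can miss C. neoformans in air yet inhibit it at host-like 5% CO2. A false label would steer purchases away from useful chemistry.
2. Retest them side by side in air and 5% CO2. This step matters most, since repeating the original assay repeats its blind spot.
3. Use one suspension at a final 1,000 cells/mL, and hold both plates at 35°C for 72 hours, so that only the gas differs.
4. Use RPMI 1640 with 165 mM MOPS at pH 7. Exclude serum and Tween 80, whose fatty acids can bypass the block.
5. Confirm stable pH and good drug-free growth before reading complete inhibition, because CO2 alone slows some isolates.
6. Store both MICs with their conditions. Flag a reproducible air-to-CO2 MIC ratio of at least four, since twofold differences may be noise.
7. Label a compound active in CO2 when it approaches its potency against a susceptible reference species, and inactive when both tests fail. Never relabel untested relatives, because the evidence covers few compounds.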